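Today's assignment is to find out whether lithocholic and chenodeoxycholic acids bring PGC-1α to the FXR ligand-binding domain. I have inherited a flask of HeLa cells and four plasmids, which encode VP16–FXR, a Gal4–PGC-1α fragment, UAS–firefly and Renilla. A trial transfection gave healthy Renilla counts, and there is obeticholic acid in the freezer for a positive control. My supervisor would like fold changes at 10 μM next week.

I need to add a fifth plasmid, expressing RXRα with neither Gal4 nor VP16 attached. Although Gal4 anchors the system to DNA, FXR may need extra partner to recruit PGC-1α in HeLa cells. Without it, even obeticholic acid can look inert. About 5 ng per well in 96-well format is only a starting guess, so I will try a range including zero, with total DNA matched. I will express each ligand's firefly/Renilla relative to vehicle from that same mix, then keep the smallest RXR amount that gives clear, repeatable induction.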